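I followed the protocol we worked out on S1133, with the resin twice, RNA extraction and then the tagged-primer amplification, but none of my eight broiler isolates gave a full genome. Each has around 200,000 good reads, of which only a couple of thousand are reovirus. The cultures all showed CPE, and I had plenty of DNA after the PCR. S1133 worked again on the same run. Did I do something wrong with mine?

Probably not. Most likely the protocol needs a host rRNA depletion step. The resin only traps material below about 700 kDa, so large chicken RNA can stay with the virus, and the PCR amplifies it too. Field isolates commonly end up with just a few percent viral reads, despite CPE and plenty of DNA. Culture-adapted S1133 can hide this, probably by growing to higher titer.

Before repeating anything, assemble the reads de novo and identify the biggest contigs by BLAST, including a protein search.

If they are mostly chicken, as I expect, deplete the extracted RNA before reverse transcription. Hybridize DNA probes against chicken 18S, 28S and mitochondrial RNAs, digest with RNase H, then DNase I, and clean up with beads. This usually makes most reads viral, but results vary, so pilot two isolates and plan on 10% until you know. Benzonase before the resin adds little once you deplete. If RT-qPCR shows little virus, passage once or twice and harvest at about 80% CPE.

If they are another agent, suspect fowl adenovirus, which is common in broilers, causes CPE and passes the resin just as reovirus does. Treat the extracted RNA with DNase, and plaque purify if necessary. For mycoplasma, filter at 0.22 µm, which reduces carryover, and regrow in clean cells.

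If they are reovirus, your count probably came from mapping to S1133, which misses divergent field sequences. Use your own contigs as references, and you may already have the genomes.

As a fallback, enrich double-stranded RNA by precipitating single-stranded RNA with 2 M lithium chloride, or sequence the existing libraries ten times deeper if coverage is thin but even.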